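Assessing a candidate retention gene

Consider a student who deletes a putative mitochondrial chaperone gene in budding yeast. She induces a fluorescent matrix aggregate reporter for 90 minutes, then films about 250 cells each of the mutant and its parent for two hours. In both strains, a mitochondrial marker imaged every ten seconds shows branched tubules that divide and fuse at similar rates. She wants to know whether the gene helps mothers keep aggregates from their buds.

A single deletion can mislead when it reshapes the organelle. The standard example is dnm1Δ, where fusion without fission makes nets that collect aggregates and can disguise poor retention. That case calls for tubular dnm1Δ fzo1Δ cells, with dnm1Δ mgm1Δ to probe leftover clustering through the matrix. Here, however, the mutant has the same tubular form and dynamics as its parent. There are no nets to hold aggregates back, so the direct comparison is appropriate and no further deletions are needed.

First, the student counts the aggregates in each mother at the end of induction. A chaperone deletion might change how many form, which would affect the chance that one reaches the bud.

Second, she follows each cell through the movie, recording aggregate number and mean distance from the aggregates' centroid. A decline in both indicates clustering, which leaves fewer bodies available for transfer.

Third, she scores every bud at the same stage for the presence of any aggregate. She divides positive buds by all buds scored and reports the difference between strains with a confidence interval, checking that independent cultures agree.

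Fourth, she repeats the comparison among mothers with the same starting count. If extra inheritance persists, the gene probably contributes to retention. If it disappears, a greater aggregate load is the simpler explanation.

Fifth, if clustering rates differ, she estimates the diffusive meeting time in each strain as t = x²/(2D). Here x is the separation between aggregates, and D is their diffusion coefficient relative to the mitochondrion. This indicates whether altered mobility could account for the difference.

She can then read the outcome in the ordinary way. An increase should be confirmed by restoring the gene. Similar inheritance, with a narrow interval, means the gene has little effect on retention of this reporter under these conditions.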